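A hasty reader, seeing no rise in the activation marker c-fos, would declare an engineered Gs-coupled receptor dead in mouse hunger neurons. Yet it can drive days of feeding. Why the marker stays flat is unknown.

Counting a mild Newcastle disease vaccine vector by visible cell damage misleads too. Some cell lines barely change when infected, so their counts come out low. Both tests demand a consequence that real activity needn't have.

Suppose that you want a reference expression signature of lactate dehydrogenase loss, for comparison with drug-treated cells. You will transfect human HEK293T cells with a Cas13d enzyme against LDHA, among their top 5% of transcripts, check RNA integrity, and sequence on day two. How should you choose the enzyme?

The integrity check also depends on one consequence, visible ribosomal RNA damage, so it can pass harmful enzymes that lack it. Target binding makes Cas13d cut bystander RNAs, and plentiful targets activate more enzyme. With DjCas13d, hundreds of genes can shift while the trace stays as uninformative as that c-fos stain. Your drugs would be judged against a partly false signature.

High-fidelity variants are not interchangeable, so let abundance decide. For LDHA, take hfCas13d, even at a few points less knockdown, since it usually disturbs far fewer genes. Findings vary among laboratories, so check with an untargeted fluorescent reporter at 24 to 48 hours. A targeting-to-control signal ratio reproducibly below one warns of bystander cutting.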